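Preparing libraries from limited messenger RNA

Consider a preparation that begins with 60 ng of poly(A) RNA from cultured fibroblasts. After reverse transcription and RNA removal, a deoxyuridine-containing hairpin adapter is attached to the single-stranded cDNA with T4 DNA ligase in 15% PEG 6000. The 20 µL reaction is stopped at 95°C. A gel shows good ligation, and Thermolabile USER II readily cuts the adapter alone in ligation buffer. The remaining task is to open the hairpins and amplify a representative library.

The ligation must be purified before it is digested. Free adapter is a misleading control, since it can be cut almost completely in ligation buffer while about nine tenths of the product in a heated ligation stays closed. Closed hairpins amplify poorly, and extra cycles are unlikely to recover the missing diversity. The cause of the inhibition is unknown, but cleanup yields roughly eight times more opened template, even allowing for column losses.

Use an adapter with deoxyuridine in the paired stem, where cutting is better than in the loop. Dilute the cooled ligation to 50 µL with water, apply it to a silica column that retains short single strands, and elute in 16 µL water. Digest for 15 minutes at 37°C with 2 µL of 10× CutSmart and 2 µL USER II (1 U/µL). Remove adapter fragments on a second column, then retitrate the PCR cycles.

About two thirds of ligated molecules should remain usable. This estimate rests on model oligonucleotides, so check recovery with a product-sized oligonucleotide at your working amount.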